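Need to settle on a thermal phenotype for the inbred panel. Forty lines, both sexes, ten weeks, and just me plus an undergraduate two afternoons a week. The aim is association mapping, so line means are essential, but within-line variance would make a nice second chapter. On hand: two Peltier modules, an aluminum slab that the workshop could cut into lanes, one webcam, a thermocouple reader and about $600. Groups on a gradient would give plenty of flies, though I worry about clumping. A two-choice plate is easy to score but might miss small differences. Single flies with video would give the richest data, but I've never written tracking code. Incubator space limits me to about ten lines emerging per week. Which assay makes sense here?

I'd run single flies in parallel lanes and score one photograph per run. That avoids clumping and gives you both means and variances. A lone fly usually settles in about three minutes, so its position then can stand in for a long recording, with no tracking code.

- Have the workshop make about 20 lanes, 5 mm wide and 3 mm deep, spanning 18 to 30°C. Spend the money on two temperature controllers, heat sinks, a lid and even lighting.
- Photograph three minutes after the last fly goes in, and click on positions in Fiji. Narrow lanes or sluggish lines may need longer, so first compare 3, 10 and 20 minutes in several lines, including your slowest, with about a dozen flies each.
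- Use weeks 1 and 2 for building and piloting while the first flies develop, weeks 3 to 10 for two passes of ten lines weekly, and reshuffle lines between passes.
- Test 12 flies per sex per line per pass. That makes 1,920 flies, or 12 runs a week, which should fit a two-hour window on each of your undergraduate's afternoons. Mix lines within runs, fix the time of day, and include a reference line throughout.

Those 24 flies per sex give useful means but rough variances. Retest some individuals the next day to separate persistent differences from reading noise. Forty lines will only map very large effects, so plan on heritability as your safest result.

If some lines never settle, hand-score ten frames per fly throughout, or use existing software such as MARGO. I'd switch to two-choice only if you can't hold a stable gradient.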